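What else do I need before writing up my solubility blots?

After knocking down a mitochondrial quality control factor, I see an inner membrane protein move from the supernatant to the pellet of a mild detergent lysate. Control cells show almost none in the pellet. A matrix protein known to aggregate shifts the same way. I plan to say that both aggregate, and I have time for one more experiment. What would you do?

Best answer: Most people would add replicates or try a second mild detergent. Both can return the same pellet without explaining it, because gentle extraction brings down easily dispersed material together with stubborn aggregates. Your matrix protein can't vouch for the membrane protein either, since sonication may free one and leave the other behind.

Spend the experiment on that distinction. Divide control and knockdown lysates in two while they are still in detergent and unspun. Sonicate one portion on ice, trying eight pulses of 5 seconds without foaming. Centrifuge everything at 20,000 × g for 15 minutes at 4°C, then blot equivalent amounts and divide pellet signal by pellet plus supernatant. Your known aggregate should stay insoluble, while SOD2 and VDAC should be extracted.

Say "aggregates" if the knockdown's extra pellet signal persists. If it is released, describe it as detergent-insoluble but sensitive to sonication, and show both results, because weak assemblies remain possible. Few proteins have been examined this way, so I wouldn't predict your outcome.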